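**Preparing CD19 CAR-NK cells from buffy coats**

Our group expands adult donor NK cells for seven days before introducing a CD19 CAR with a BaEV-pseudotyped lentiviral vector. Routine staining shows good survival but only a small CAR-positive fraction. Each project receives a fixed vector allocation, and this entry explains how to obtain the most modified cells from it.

1. Keep the BaEV envelope and titre on NK cells. The gain below appears to depend on abundant envelope receptors.
2. Find the methylcellulose concentration giving 3 centipoise by measuring 0.1–0.8% dilutions of a 3% stock (about 56 kDa) at 37°C. This step matters most, because both thinner and thicker media work less well. Transduction typically rises five- to eightfold, with CARs nearer fivefold, whereas extra vector pays back poorly.
3. Assemble 200 µL wells containing 100,000 cells, vector and 100 U/mL IL-2. Include stock at 200 µL × target percentage / 3, so that every liquid addition is accounted for.
4. Leave out RetroNectin, LentiBOOST and Vectofusin-1. Viscous medium surpasses them and gains nothing from their presence.
5. Wash after 24 hours, since longer exposure offers no advantage.
6. Count live CAR-positive cells on day nine, because earlier staining includes pseudotransduction. Include donor-matched plain-medium wells and reduced vector doses to reveal any saturation.
7. Confirm growth and target killing. Neither should suffer, but experience is limited and clinical-scale use is untested.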